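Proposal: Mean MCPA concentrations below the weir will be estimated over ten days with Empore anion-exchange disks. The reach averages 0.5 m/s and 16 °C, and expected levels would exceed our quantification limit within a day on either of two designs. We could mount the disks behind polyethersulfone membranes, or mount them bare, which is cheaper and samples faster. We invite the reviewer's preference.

Review: One would ordinarily worry that a membrane sacrifices sensitivity, but you have ample signal either way. What remains is the length of time for which a working surface must face the river directly. A calibration describes an intact device, and stops applying if the device physically changes partway through its service.

For bare disks in these conditions, that change can begin around day seven, when they start to lose structural integrity by an unidentified process. At day ten you risk disks that can hardly be processed. They also approach equilibrium sooner, so a linear calculation would tend to understate the MCPA.

Adopt the covered design, with 0.2 µm membranes, and save bare disks for detection surveys of one to four days. Calibrate it before committing to ten days, since half-times can be as short as six even with a cover. If MCPA's is under ten, accept the full period only if including the later points barely changes the uptake slope. Otherwise, run two five-day deployments.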